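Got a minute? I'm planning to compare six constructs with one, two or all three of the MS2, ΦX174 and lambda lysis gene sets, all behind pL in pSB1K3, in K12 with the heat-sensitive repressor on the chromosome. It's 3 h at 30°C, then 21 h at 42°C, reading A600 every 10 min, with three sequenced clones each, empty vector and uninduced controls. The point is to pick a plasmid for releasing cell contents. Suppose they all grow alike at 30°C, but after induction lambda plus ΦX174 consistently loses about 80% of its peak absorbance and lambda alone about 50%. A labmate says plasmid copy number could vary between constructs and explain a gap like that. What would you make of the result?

I'd start with what a comparison like this relies on. Reading lysis from turbidity works for dispersed bacteria that scatter less light once they burst, and K12 fits that well. Because the loss is measured from each culture's own peak, growth arrest alone can't produce it.

Comparing constructs also assumes a reasonably steady gene dose, and pSB1K3 isn't perfectly steady. Its pUC-type origin runs at high copy, rises further at 42°C and can be affected by the insert. But all six share the origin, promoter, host and temperature shift. To explain the gap, adding ΦX174 would have to raise the lambda dose enough to cut the remaining turbidity from 50% to 20%. I'd guess that needs a substantial, perhaps severalfold, change, whereas a small extra gene should leave copy number similar or slightly lower. Equal growth at 30°C argues against large differences in burden or leakiness, and agreement among sequenced clones argues against an odd isolate. Even if dosage contributed, it would be a property of the plasmid being chosen and would come along with it.

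I also wonder whether lost absorbance means released contents. Lambda's proteins destroy the cell wall, while ΦX174 E blocks wall synthesis and can leave emptied envelopes that still scatter light. Those would tend to make the combination's release look smaller, so they are unlikely to create its advantage. The percentages just aren't exact yields.

So, with the empty vector and uninduced controls showing no comparable drop, I'd take the result at face value: lambda plus ΦX174 lyses more completely than lambda alone, and I'd choose it unless one of the other four does better. Copy number would only need measuring for a claim about synergy between the proteins. I'd harvest around the absorbance minimum and check the supernatant for the product to establish the actual yield.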